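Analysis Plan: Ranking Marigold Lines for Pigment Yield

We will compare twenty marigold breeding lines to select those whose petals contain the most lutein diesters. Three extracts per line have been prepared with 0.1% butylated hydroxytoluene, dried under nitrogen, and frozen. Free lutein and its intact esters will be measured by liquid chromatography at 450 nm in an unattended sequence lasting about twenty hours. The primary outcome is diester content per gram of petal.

Each measurement comes from the liquid in a vial that has waited anywhere from minutes to most of a day. Under customary chilling, very apolar diesters can lose signal throughout that wait, probably through crystallization. Our ranking could then reflect queue position more than genetics, and randomization alone would only redistribute the losses.

We will therefore run the autosampler at 20 °C and rely on the antioxidant for protection. Immediately before loading, residues will be dissolved in one part methyl tert-butyl ether (MTBE), diluted with two parts ethanol, and filtered. This solvent does not by itself make chilling safe.

Because these conditions are borrowed from zeaxanthin dipalmitate, lutein esters require their own check. The strongest extract will be injected on loading and hourly for twenty hours. A straight line fitted to area against time will give each peak's hourly percentage drift, 100 × slope / intercept.

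Should only the esters decline, we will warm, mix, and reinject. If they recover, we will dilute or add MTBE and retest. Precision limits will be set, and lines ranked, only after drift is eliminated.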